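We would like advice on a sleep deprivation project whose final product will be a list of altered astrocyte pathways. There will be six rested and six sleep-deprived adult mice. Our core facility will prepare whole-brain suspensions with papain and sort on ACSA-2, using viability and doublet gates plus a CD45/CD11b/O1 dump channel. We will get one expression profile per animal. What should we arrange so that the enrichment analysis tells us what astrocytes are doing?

Ask the facility for ACSA-2-high cells alone, using identical criteria in both groups. A gate that also takes intermediate events brings in more neuronal and endothelial RNA despite the dump channel, even though adult neurons survive digestion badly. Synaptic or vascular pathways could then look like astrocyte responses.

The narrow gate leaves a little of both signals, and how much it removes isn't established. Before enrichment, plot Tubb3, Snap25, Pecam1 and Tie1 beside Aldh1l1 for each mouse. Go ahead with the high-only profiles when the neuronal and endothelial markers are both low.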